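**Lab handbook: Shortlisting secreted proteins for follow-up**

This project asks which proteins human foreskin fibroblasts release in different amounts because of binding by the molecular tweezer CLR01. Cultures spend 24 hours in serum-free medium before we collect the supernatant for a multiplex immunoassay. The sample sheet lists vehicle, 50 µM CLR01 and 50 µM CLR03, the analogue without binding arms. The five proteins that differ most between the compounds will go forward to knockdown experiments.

1. Before ranking proteins, titrate each compound for viability under these conditions. CLR03 can harm fibroblasts at doses where CLR01 does not, filling your shortlist with responses to the control.
2. Until then, cap CLR03 at 16.7 µM, because viability may fall above that. This limit rests on little evidence.
3. Rank proteins using equal, tolerated doses, such as 15 µM, so that both cultures are healthy.
4. Compare 50 µM CLR01 with vehicle, checking viability alongside. Label hits found only there as untested for binding dependence, because they lack a matched control.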